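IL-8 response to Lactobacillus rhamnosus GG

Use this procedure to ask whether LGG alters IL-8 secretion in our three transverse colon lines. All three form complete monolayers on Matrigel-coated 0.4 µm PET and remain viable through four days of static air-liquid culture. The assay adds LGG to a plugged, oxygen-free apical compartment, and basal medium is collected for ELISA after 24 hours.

1. Replace the stock inserts with collagen-filmed 8 µm PET. Stock inserts can lose most cells during anaerobic coculture, while unfilmed 8 µm membranes never become confluent.
2. Give the PET 5 minutes of plasma, an hour in 5% aqueous 3-aminopropyltriethoxysilane, a wash, and 30 minutes in 1% glutaraldehyde so the film stays attached. Air-dry.
3. Set 200 µL of neutralized 1 mg/mL collagen I in a 12 mm mold on the membrane for 30 minutes at 37 °C. Unmold, dry at 40 °C for 5 hours or longer, and water-rinse three times. This leaves a thin, continuous growth surface.
4. Mount on oxygen-impermeable inserts, disinfect, rinse, and add 500 µL of 1% Matrigel for at least 30 minutes at 37 °C to aid adhesion.
5. Allow six submerged days and four aerobic air-liquid days for maturation.
6. Trial every line with LGG on both supports and image complete membranes, as donor variation is poorly characterized.
7. Include matched bacteria-free wells, because the composite itself can raise IL-8 severalfold.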